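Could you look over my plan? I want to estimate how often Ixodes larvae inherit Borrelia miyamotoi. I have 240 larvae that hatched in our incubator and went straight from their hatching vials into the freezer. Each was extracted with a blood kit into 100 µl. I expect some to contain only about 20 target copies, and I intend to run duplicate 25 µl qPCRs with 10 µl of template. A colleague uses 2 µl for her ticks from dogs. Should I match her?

A hasty switch to 2 µl would miss many light infections and understate inheritance. Your colleague has a reason for her volume. Ticks removed from animals, even flat ones, can give extracts that completely block a target at 5–10 µl despite blood kit purification. Reports on this are mixed, so anyone with such ticks should check by counting spike failures per target across dozens of extracts.

Your larvae went from hatching vial to freezer and never attached to a host. That concern does not apply, and unfed laboratory-bred ticks can be expected to amplify normally at 10 µl.

What limits you is sampling. The chance of detection is at best 1 − exp(−Nv/V), where N is the copies in the eluate, V is its volume and v is the total volume tested. With 20 copies in 100 µl, duplicate 2 µl wells detect about 55%, whereas duplicate 10 µl wells detect about 98%.

Keep your 10 µl duplicates. Include your usual extraction blanks, no-template wells and positive controls to confirm the runs, and report the positive fraction with its confidence interval.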